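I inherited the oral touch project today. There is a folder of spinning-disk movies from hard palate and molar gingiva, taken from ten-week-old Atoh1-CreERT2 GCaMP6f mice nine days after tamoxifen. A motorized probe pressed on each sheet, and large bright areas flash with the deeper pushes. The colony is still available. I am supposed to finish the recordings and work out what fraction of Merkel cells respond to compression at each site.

Before counting responders, I need to know what the green cells are. This driver is reported to be selective in skin, but in the adult mouth most of its label can lie outside Merkel cells. Those other cells, probably keratinocytes, respond to compression too, sometimes more strongly and in waves. A motion control would pass them because their calcium signal is real.

My first job is therefore a GFP and keratin 8 (K8) whole mount from each site. Double-positive cells over GFP-positive cells gives me specificity, and double-positive cells over K8-positive cells gives me coverage. I will use areas where outlines merge. Attribution depends on the first number. Little is known about other reporters and schedules, so our cross could still pass.

If it fails, the old movies become "labeled epithelial cell responses," apart from any responder I can match to K8 staining. Raising the tamoxifen dose probably won't help, since the extra cells may descend from Atoh1-expressing progenitors. For new recordings I prefer VGLUT3-Cre with GCaMP6f, checked by the same stain, bearing in mind that it marks some sensory neurons.

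I will peel the epithelium after room-temperature dispase, giving palate 1–1.5 hours and gingiva 2–3 hours. From the palate I want the flat part behind the rugae. Each sheet goes basal side against the coverslip, under roughly a millimeter of 1.5–2% low-melting agarose, on the inverted scope. I will deliver one-second pushes with a flat probe, 45–90 seconds apart, stepping through the likely threshold range of 100–500 µm.

After registration, removal of defocused frames, and background subtraction, I will calculate (F − F0)/F0 relative to baseline F0 for single bodies 9–12 µm across. In gingiva only clustered cells count, as scattered ones are mostly K8-negative. Irregular patches and cells that stay bright are out.

Finally, 75 mM KCl should activate nearly every Merkel cell and give me a viable denominator. I shouldn't be alarmed if only about one in five responds to the probe.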